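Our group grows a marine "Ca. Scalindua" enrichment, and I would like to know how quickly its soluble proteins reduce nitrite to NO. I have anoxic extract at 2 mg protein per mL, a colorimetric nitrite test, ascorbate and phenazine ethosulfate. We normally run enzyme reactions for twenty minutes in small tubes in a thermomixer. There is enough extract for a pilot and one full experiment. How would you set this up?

Plan on hours of incubation in a shallow layer under plenty of headspace, with standing vials as your default. Use the pilot to decide about mixing.

Extra headspace raises activity in Kuenenia extracts, probably because inhibitory NO leaves the liquid. You might expect shaking to help further, yet it has been seen to reduce activity. The evidence is sparse, the cause is unknown, and Scalindua may behave differently.

1. Make anoxic 200 mM phosphate, pH 6.2, containing 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Avoid lower pH or more than 2 mM ascorbate, which can reduce nitrite without enzyme.
2. Use 6 µL of extract per 0.3 mL reaction, giving 40 µg/mL. Start with 0.5 mM nitrite and seal in anoxic 20 mL vials.
3. Leave one replicate set standing and shake another, both dark at 30 °C. Keep the headspace identical and give each set its own enzyme-free blanks.
4. Measure nitrite at the start and at intervals over two to four hours. Twenty minutes will probably remove too little. Adjust protein or duration until the decline is clear and linear.
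5. Divide each blank-corrected consumption rate in µM/s by protein in mg/mL to get nkat/mg. Adopt shaking for the full experiment only if its advantage clearly exceeds replicate scatter. At low turnover there may be little to gain, since NO should diffuse out of a millimeter-deep layer in minutes.
6. Confirm that leaving out ascorbate or mediator essentially eliminates the activity.
7. Verify the products by GC-MS using ¹⁵N-nitrite under helium. After adding dissolved gases by Henry's law, NO + 2 × N₂O + 2 × N₂ should equal the moles of nitrite consumed. Ammonium formation should be negligible.

The crude Kuenenia reference of about 0.7 nkat/mg offers orientation, but your organism need not match it.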